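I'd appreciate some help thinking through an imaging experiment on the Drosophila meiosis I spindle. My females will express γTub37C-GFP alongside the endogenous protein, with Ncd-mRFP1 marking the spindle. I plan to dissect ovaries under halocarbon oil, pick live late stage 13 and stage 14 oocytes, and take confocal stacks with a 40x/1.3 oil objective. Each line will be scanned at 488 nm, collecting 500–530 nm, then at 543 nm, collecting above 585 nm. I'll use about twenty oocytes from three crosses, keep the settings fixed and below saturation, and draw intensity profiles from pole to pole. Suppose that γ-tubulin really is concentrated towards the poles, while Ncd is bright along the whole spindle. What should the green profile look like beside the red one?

The first thing to consider is whether bright Ncd-mRFP1 could paint a false spindle into your green channel. To hide polar enrichment, that leak would have to rival the GFP signal. Although 488 nm excites mRFP1 weakly, its emission peaks near 607 nm and is negligible at 500–530 nm, and it has little of the green intermediate that troubles DsRed. Sequential scanning also keeps the 543 nm excitation out of the green measurement. Any residual leak would follow the Ncd profile, so it could not create peaks that the red lacks.

Spindle tilt could dim one pole or take it out of a single section. That could distort individual traces, but your stacks let you follow the true axis, with red as a reference for losses with depth.

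Given your premise, the green profile should rise towards both poles, with a lower middle, while red forms a broad plateau that falls at the tips, perhaps dipping at the chromosomes. The green-to-red ratio should therefore increase polewards. Expect broad shoulders rather than sharp dots, because this spindle has no centrosomes, and expect them to sit on a baseline of soluble GFP fusion. Your setup is suitable for seeing that difference.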